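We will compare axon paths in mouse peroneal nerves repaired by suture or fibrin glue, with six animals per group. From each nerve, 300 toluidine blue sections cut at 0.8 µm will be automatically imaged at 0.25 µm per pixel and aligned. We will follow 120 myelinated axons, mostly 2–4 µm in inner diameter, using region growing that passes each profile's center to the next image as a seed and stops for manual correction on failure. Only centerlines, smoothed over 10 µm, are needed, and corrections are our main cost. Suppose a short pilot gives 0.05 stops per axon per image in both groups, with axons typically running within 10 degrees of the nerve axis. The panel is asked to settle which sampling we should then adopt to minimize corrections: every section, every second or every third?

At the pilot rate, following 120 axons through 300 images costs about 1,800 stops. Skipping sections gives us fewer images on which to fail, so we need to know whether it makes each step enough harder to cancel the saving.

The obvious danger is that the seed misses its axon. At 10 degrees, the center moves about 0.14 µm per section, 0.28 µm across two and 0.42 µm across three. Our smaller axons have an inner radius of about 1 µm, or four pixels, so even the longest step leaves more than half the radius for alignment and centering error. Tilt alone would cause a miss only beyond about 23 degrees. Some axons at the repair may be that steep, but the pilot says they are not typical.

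Does this picture account for the stops we already have? It predicts almost none at 0.8 µm, yet one step in twenty fails, so it leaves out whatever is actually stopping the tracker. If that is debris or faint staining, fewer images might help. If it is change in a small profile from one image to the next, longer steps might hurt. A pilot at one spacing cannot separate these, and our estimate rests on the untested assumption that axons are straight, regular tubes.

Here calculation runs out, and we have to rely on the limited experimental evidence on such tracing. With axons this small, skipping raises the failure rate by more than it cuts the image count. Total corrections go up by roughly 35 to 45% at every second or third section, although the reason is not established. Our 1,800 stops would become about 2,400 or 2,600. Smoothing the centerlines afterward recovers none of that effort.

We should adopt every section for both suture and glue. Since those sizes may not carry over to every program, we can check them cheaply by running the existing pilot stacks at full, half and one-third sampling and counting all stops for the same axons.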